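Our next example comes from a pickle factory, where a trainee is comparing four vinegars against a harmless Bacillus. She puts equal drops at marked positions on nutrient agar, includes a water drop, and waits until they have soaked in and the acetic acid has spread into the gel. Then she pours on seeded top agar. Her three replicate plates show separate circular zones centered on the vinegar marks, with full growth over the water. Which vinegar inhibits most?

Measure each zone and credit it to the vinegar at its center. Take two diameters at right angles, average them, and then calculate each vinegar's mean and spread across the three plates. Rank those means, treating differences comparable to the replicate variation as unsettled.

Why can we trust position, given that she poured agar over her samples? The worry with pouring concerns substances that enter agar poorly, as certain antimicrobial peptides do. These can linger on the surface and apparently get washed into trails or distant patches, so the closest sample may be innocent. Acetic acid is small, diffuses readily, and had already moved into the gel. There was no stranded surface deposit to sweep away, and the centered circles agree with that.

She therefore needs no separate plate for each vinegar and no experiment on pouring direction. She should make the routine checks that agar depth and lawn density were uniform. Her water control is already satisfactory. The vinegar with the consistently widest zone is the most inhibitory under these conditions.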